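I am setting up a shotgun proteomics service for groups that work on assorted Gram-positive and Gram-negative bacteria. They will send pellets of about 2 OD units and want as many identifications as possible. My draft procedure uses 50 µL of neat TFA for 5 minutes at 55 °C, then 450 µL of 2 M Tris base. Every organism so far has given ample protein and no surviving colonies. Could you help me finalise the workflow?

Approve the extraction one organism at a time, using peptide identifications. Sterile, protein-rich extracts can still give shallow data. Your procedure suits *E. coli*, *Pseudomonas aeruginosa* and *Bacillus*, but in *Staphylococcus aureus* it may deliver only a third of the peptides that bead-beating would. Gram staining therefore cannot guide the choice.

1. Make bead-beating in SDS or urea your starting point for *S. aureus*. How much the gap varies between strains is poorly known.
2. For anything untested, divide a single culture into three TFA preparations and three bead-beaten ones. Use 0.1 mm silica and three 45-second bursts at 6.5 m/s, separated by 90-second pauses.
3. Digest them and acquire equal peptide loads under the same conditions.
4. Search without match-between-runs, since borrowed identifications flatter weak extracts.
5. Compare fully cleaved peptides, replicate precision and coverage, meaning proteins with at least two peptides divided by protein-coding genes.
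6. Offer TFA wherever depth is similar, because it saves time and money.

Retain plating as an independent safety check, particularly as spores can survive beating.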